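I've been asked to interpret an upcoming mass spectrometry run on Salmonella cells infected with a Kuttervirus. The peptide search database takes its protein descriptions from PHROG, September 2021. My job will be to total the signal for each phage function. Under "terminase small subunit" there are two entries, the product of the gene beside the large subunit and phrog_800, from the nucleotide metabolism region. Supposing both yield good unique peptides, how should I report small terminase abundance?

I shouldn't add them together yet. Peptides will identify each protein, but its description is just a copied family name, and I'd expect only one small terminase. The distant entry is probably mislabelled.

I'll search its profile against pdb70 and read the flanking genes. This family is known to match deoxynucleoside kinase structures. If mine matches across most of its length and the neighbors point to nucleotide metabolism, I'll report it separately as "putative deoxynucleoside kinase", with the old description noted. My small terminase figure will then come from the large subunit's neighbor alone.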